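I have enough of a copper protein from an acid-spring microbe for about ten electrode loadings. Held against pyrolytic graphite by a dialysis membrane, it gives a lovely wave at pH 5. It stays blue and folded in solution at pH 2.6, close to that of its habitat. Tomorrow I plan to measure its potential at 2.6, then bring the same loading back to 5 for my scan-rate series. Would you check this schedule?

Move the scan-rate series to the beginning, because the acid step may be one-way. Even an acidophile's protein can be permanently silenced on graphite at its native pH. The suspected cause is distortion on the surface, which a membrane cannot prevent. The evidence is limited, so let your own sample set the boundary.

Use separate loadings for pH 4.5, 4.0, 3.5, 3.0 and 2.6, in that order. Scan each at pH 5, at its test pH, and at 5 again. Divide the last baseline-subtracted peak area by the first. Give another loading the same exchanges and waiting times entirely at pH 5, and stop descending when recovery falls clearly below this control. Do not reuse the failed loading or quote a potential from its residual bump.

Spend the remaining protein on confirming the limit and seeing whether added salt restores the wave. Persistent loss under the membrane, with intact solution spectra, implicates the surface. If pH 2.6 proves inaccessible, report midpoints only for the range that recovered, and state that this range applies to graphite.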